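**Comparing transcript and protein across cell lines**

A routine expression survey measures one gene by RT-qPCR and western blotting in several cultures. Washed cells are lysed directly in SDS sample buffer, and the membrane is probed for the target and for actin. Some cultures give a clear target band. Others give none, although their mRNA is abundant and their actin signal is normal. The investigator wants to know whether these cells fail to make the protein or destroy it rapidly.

Such a pattern arises whenever too little target reaches the membrane to be detected. Slow synthesis and fast degradation can both cause it, but so can incomplete extraction, even in 4% SDS. Matching actin bands establish comparable loading without establishing recovery of the target. Test extraction with added salt before studying turnover.

1. Make a buffer of 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. Make a second containing **300 mM NaCl** by substituting 0.6 mL of 5 M NaCl for water per 10 mL. Do not use KCl, which precipitates SDS.
2. Wash exponentially growing cells twice in cold PBS and divide each culture into two equal pellets. Include a known expresser.
3. Lyse one pellet in each buffer at about 50 µL per million cells, with identical sonication and heating.
4. Blot equal cell equivalents together. Because salt can distort lanes, measure whole bands at unsaturated exposures and normalize to the loading control.
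5. If salt reproducibly improves the signal, adopt it for all samples and verify the band by knockdown. Titrate the salt and re-extract any insoluble material to look for further losses. If it makes no difference, retain the original buffer and report the target as undetectable under the conditions tested.

The evidence for salt is qualitative and limited to RGC-32, so the paired blot must decide for any other target. Neither the best concentration nor the mechanism is established.

A specific new band means that the cells make some protein, although they may still contain much less than the positive cultures. If it remains scarce relative to mRNA, perform proteasome inhibition and a cycloheximide chase using the improved buffer. Include a short-lived control such as MYC and finish before cells start dying. Stable protein that fails to accumulate on inhibition supports reduced translation, without measuring synthesis directly.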